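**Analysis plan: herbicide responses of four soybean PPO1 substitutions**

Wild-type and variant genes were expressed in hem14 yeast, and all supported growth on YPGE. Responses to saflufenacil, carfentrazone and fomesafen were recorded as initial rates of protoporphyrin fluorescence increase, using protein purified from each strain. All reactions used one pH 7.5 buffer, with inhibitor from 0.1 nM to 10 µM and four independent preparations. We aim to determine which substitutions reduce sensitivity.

We will analyze all three herbicides under the shared conditions by standard dose-response fitting. Compound-specific pH and doses hundreds of times the IC50 become necessary when the readout is growth of living yeast, where an inhibitor must reach and persist at its target. Our rates come from purified protein, so there is no cell to exclude, export or metabolize it. The single buffer and existing range are therefore appropriate, and fomesafen stays in the analysis.

For each preparation, we will subtract the enzyme-free oxidation rate and express activity as a percentage of the solvent control. We will fit a four-parameter logistic curve against log concentration to obtain the IC50. Where inhibition does not reach half at the top concentration, the IC50 will be reported as greater than 10 µM.

Each variant's resistance factor will be its IC50 divided by that of wild type for the same herbicide. We will calculate 95% confidence intervals on the log scale, treating preparations as replicates. Uninhibited specific activity will be reported alongside, and conclusions will concern enzyme sensitivity.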